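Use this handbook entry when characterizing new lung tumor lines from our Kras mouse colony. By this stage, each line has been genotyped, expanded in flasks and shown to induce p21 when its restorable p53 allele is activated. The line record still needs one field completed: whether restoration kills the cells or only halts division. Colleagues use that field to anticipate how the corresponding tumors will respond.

1. Embed cells in Matrigel for the deciding assay, because plastic can show arrest alone where gels and tumors also show apoptosis.
2. Seed monolayers too. Experience varies among labs, so verify the difference for each line.
3. Wait 48 hours for colonies, then give inducer or vehicle for 72 hours, so each format has its own baseline.
4. Stain gels intact, because harvesting loses dead cells.
5. Record apoptosis when dead fraction and cleaved caspase-3 rise together. Name the format, since it can determine the verdict.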